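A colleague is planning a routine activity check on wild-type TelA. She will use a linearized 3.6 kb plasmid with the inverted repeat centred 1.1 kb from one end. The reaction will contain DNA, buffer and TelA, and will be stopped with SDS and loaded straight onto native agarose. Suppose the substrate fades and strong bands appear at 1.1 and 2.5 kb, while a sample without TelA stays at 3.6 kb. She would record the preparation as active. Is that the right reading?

Yes, those are the products expected from ordinary telomere resolution. TelA cuts at the inverted repeat and closes the new ends into hairpins, turning one linear molecule into its two arms. The sizes add up to 3.6 kb, and the untreated sample shows that the fragments were not already in the DNA stock.

Bands of these lengths need more thought when a Holliday junction made by a hyperactive mutant is digested with T7 endonuclease I. That nuclease can cut such junctions mainly into single arms, so junction cleavage and telomere resolution can look alike on a gel. Her reaction, however, contains wild-type TelA as its only enzyme and goes directly onto the gel. There is no junction-cutting step to supply that second explanation.

She therefore has no need to purify slow species or titrate a nuclease. She can estimate conversion in the usual way, dividing the combined signal of the two products by the signal of products plus remaining substrate. She should record the preparation as active and use it.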